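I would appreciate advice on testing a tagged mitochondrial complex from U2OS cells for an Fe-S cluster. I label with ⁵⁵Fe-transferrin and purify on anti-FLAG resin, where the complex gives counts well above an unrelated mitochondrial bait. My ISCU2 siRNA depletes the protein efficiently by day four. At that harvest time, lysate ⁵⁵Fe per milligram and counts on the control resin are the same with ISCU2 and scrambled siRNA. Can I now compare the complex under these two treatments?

Yes, go ahead with the ISCU2 comparison. It becomes misleading when depleted cells import extra iron and accumulate it in mitochondria, raising the resin background enough to hide cluster loss. In that situation you would deplete the ligating subunits instead. Your lysate iron and control-resin counts are both unchanged at the harvest time, so that problem is absent under your conditions.

Keep the same labeling, harvest, and wash protocol. Run the complex and the unrelated bait with each siRNA in independent replicates, and divide resin counts by input protein. Blot for ISCU2, the bait, and its partners so that you can distinguish iron loss from poorer recovery of the complex.

A fall toward background with similar recovery supports iron binding that depends on Fe-S assembly. Identifying the cluster type will still take spectroscopy or a structure. Labs have had mixed results with core-factor knockdowns, so keep checking lysate and control-resin counts in each run, particularly if you extend the depletion.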